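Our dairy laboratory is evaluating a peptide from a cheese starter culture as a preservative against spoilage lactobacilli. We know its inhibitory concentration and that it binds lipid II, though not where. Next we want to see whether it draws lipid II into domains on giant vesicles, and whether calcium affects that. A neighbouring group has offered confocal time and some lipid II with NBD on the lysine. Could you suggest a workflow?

A quick run with the donated probe could tell you that the peptide forms no domains when it really does. That lysine belongs to the pentapeptide stem, and a dye there may disrupt binding or assembly by anything that engages the stem. Rely on it only if membrane data show the stem is uninvolved. A loose side chain or a micelle structure does not meet that standard.

First, make a probe labelled at the remote end of the lipid tail, which is your most important choice. Phosphorylate omega-azido undecaprenol and let MraY and MurG convert it, supplying UDP-MurNAc-pentapeptide and UDP-GlcNAc. In 1:1 water/methanol, mix 0.1 mM of this azido-lipid II with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate. After a night in the dark at room temperature, clean it up on DEAE cellulose and measure its concentration by phosphate assay.

Next, grow DOPC vesicles by electroformation in 300 mM sucrose, including roughly 0.4 mol% probe. Pipette them into your peptide in 300 mM glucose on BSA-coated slides. Use the 488 nm laser to look for domains that peptide-free samples lack. If you find none, try a different label site and test whether labelled and native lipid bind alike, although that alone cannot vouch for assembly.

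Then take the dye out of the question. Scan peptide-treated supported bilayers by atomic force microscopy, with 1 mol% native lipid II and without it. Tail labelling has not been widely validated, and your peptide might need the tail too.

Finally, address calcium in 1:1 DOPC/DOPG, comparing none with 1 mM, because neutral DOPC can give a misleading picture of bacterial membranes. Vary the peptide dose to see whether assembly starts near the inhibitory concentration. Even then, domains alone will not prove that the peptide oligomerises or explain how it kills spoilage organisms.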